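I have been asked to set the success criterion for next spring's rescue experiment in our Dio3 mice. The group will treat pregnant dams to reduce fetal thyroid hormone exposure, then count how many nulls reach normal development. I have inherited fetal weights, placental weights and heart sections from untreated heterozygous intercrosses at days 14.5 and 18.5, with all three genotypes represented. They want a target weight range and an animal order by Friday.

Everything in this order depends on what I call normal. I could take the range from the wild types on file, but Dio3 controls hormone exposure in the uterus and placenta. Those fetuses could be delayed or malformed themselves, and I might declare a rescue when nulls merely match affected siblings.

So I will first request wild-type × wild-type matings alongside fresh intercrosses at both ages, using our own breeders matched for age and parity. Offspring of wild-type parents will define the target, and I will never pool them with intercross wild types.

The gap that treatment must close is (null − wild-type littermate) + (wild-type littermate − offspring of wild-type parents). My files supply only the first term.

I will estimate both terms at each age, since the direction can reverse, modeling cross, genotype, sex and litter size with a random litter effect. Hearts will be scored blind. Treatment goes to dams, so between-litter variance sets the animal numbers. Friday's order will be provisional, and the rescue experiment will need concurrent wild-type pregnancies too.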